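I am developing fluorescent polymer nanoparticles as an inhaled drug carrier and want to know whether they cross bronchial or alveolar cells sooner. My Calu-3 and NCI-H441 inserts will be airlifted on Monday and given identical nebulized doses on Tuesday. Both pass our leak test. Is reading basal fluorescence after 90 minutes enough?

No, because by Tuesday one line may sit under several times more fluid, diluting your carrier and placing it farther from the cells. Before dosing, collect the fluid from unrinsed spare inserts. Ten times its volume in µL, divided by area in cm², gives depth in µm. Use confocal imaging below about 10 µm, and add the nebulized depth. Read apical rinses, cells and basal medium separately at 90 minutes and 24 hours. If the wetter culture retains carrier apically and then catches up, fluid may explain it. Evidence is limited, so check with equalized depths.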